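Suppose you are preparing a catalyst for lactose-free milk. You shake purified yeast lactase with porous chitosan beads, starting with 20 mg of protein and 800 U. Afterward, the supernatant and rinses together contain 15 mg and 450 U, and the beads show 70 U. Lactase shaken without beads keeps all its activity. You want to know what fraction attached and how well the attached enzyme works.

**1. Does the missing 350 U measure what attached?**

No. Binding alone would leave the dissolved lactase at its original specific activity, 800/20 = 40 U/mg. It is now 450/15 = 30 U/mg. If that drop exceeds replicate error, enzyme was inactivated while still in solution. Shaking with a carrier can cause this, and a tube without beads cannot reveal it.

**2. What are the yield and effectiveness?**

Base both on protein. Yield is protein removed divided by protein offered, so it is 5/20 = 25%. Effectiveness is bead activity divided by the product of bound protein and starting specific activity, so it is 70/(5 × 40) = 35%. Counting all lost activity as bound would give about 44% and 20%, exaggerating attachment and underrating the attached enzyme.

**3. What must hold for these answers to be trusted?**

The lactase must be nearly pure, since a carrier can bind selectively from a mixture. There must be no precipitate, which would count as bound. The protein assay also needs a blank of buffer shaken with beads.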